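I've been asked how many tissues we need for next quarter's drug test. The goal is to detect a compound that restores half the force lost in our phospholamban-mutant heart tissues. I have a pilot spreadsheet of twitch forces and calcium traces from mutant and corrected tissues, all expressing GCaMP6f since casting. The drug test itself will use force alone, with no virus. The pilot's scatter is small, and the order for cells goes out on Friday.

Forces from GCaMP-expressing tissues can describe a partly treated disease. Prolonged calcium buffering can strengthen phospholamban mutants and slightly weaken controls. If I halve the pilot gap, I may set the wrong target. Should the true gap be twice as large, I'd order roughly four times too many tissues at equal variance, and mistake quarter recovery for half.

I can't just rescale, because the evidence covers one patient background. Friday's order should cover both lines untransduced, with empty vector and with sensor, eight tissues each, repeated across differentiations. I'll match viral dose, age, pacing and bath calcium.

My target becomes d = (mean control force − mean mutant force) / 2, using untransduced tissues. For 80% power at two-sided 5% significance, I need roughly 16s²/d² per group, where s is their standard deviation, before allowing for batches and losses.

I'll also divide the sensor arm's mutant/control ratio by the empty-vector ratio. Above one suggests masking, with uncertainty from the batch-adjusted genotype-by-vector interaction on log force. Until then, any sample size I give is provisional.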